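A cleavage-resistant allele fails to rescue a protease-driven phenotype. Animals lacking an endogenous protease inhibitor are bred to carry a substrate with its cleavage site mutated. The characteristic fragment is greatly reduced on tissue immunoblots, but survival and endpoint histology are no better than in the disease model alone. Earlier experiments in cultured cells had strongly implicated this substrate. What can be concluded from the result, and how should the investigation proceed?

The result shows that greatly reducing cleavage with this allele is not enough to improve survival or final pathology. My best bet is that the uninhibited protease damages tissue through several substrates, and that culture exaggerated this one's importance. It could still contribute, and its cleavage might even be sufficient to cause injury without being necessary.

I would consider these explanations, in order:

1. Other substrates sustain the disease. Compare wild-type, inhibitor-deficient and double-mutant tissue by N-terminomics before overt damage, when secondary proteolysis is limited. Test the leading candidates singly and together with the resistant allele.
2. The endpoints hide a partial benefit. Death may reflect another organ, and terminal histology tends to look alike however animals reach it. Compare littermates blind at fixed early ages, measuring the function that the cell experiments predicted, and check what effect size your confidence intervals exclude.
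3. The substrate is still being inactivated. Cutting elsewhere can remove the familiar fragment without preserving the protein, or residual cleavage may be enough in the critical cells. It can also be lost without being cut. Measure intact protein with antibodies to both ends, map any remaining cuts and redesign if needed.
4. The mutation impairs the substrate. A resistant but poorly functioning protein cannot rescue. Check its abundance, localization and activity in knock-in animals that have the inhibitor. Normal blots and staining do not prove function, so compare their survival, histology and tissue function with wild types and both substrate and protease knockouts. Defects like the protease knockout's suggest that normal cleavage is needed, so score rescue before they appear. Resembling the substrate null calls for a gentler substitution, such as changing only the mapped arginine of a dibasic site to glutamine.

Start with the last two, because stored tissue and a digest of mutant protein can give first answers within weeks. Then repeat the original culture experiment using primary cells from the knock-in. Protection there points to additional routes in the animal, whereas injury despite intact, functional substrate challenges the original mechanism.

Before making another substrate allele, delete or inhibit the protease in the disease model carrying the knock-in, since inhibitors often restrain several enzymes. Rescue without a further drop in cleavage justifies the wider substrate search, while failure despite effective blockade and a functional allele points to another protease or another function of the inhibitor. If the allele passes its checks, the negative result is worth publishing.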